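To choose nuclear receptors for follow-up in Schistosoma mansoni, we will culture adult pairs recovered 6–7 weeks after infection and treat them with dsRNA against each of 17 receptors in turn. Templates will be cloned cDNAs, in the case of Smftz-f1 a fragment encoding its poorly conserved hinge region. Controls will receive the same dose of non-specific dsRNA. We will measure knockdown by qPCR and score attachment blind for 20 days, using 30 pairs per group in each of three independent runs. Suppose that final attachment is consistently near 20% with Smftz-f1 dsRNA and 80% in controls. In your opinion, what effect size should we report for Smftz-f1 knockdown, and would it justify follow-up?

A fall in attachment could reflect loss of Smftz-f1, a general response to dsRNA, or silencing of another gene. The dose-matched control covers the general response, and its 80% attachment shows that the worms tolerate both the treatment and 20 days in culture.

Unintended silencing needs separate thought, because long dsRNA is diced into many small RNAs, and neither the control nor target qPCR reveals what else these hit. The obvious candidates are other nuclear receptors, but their similarity lies mainly in the DNA-binding and ligand-binding domains, which a hinge fragment avoids. A chance match elsewhere remains possible, although each small RNA is only a minor part of the pool. To explain this result, such a match would have to silence a gene needed for attachment strongly enough to detach most worms. That is much less likely than an effect of the intended target, against which the whole pool acts.

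The effect to report is therefore a reduction in day-20 attachment of about 60 percentage points, from 80% to 20%. Treated worms are one quarter as likely to be attached, a 75% relative reduction. With 90 pairs per group, a rough 95% interval is 48 to 72 points if pairs behave independently, and somewhat wider if they cluster by well or run. Provided that qPCR confirms knockdown, an effect this large and consistent clearly justifies follow-up, even among 17 candidates. That work can begin with a second, non-overlapping dsRNA and an examination of why the worms detach.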